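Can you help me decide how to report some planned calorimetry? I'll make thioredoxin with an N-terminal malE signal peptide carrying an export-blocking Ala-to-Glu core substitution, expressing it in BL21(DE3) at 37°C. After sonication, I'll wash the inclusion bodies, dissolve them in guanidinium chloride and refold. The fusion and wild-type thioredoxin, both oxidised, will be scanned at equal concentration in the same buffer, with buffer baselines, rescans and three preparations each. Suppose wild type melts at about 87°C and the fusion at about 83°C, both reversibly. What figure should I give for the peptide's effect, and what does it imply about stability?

Report a change in melting temperature of about −4°C, fusion minus wild type, with the uncertainty calculated from your three independent preparations of each. The attached mutant signal peptide modestly destabilises thioredoxin, which remains a very thermostable protein.

The comparison is sound because buffer, concentration and oxidation state are matched. Reversible rescans support an equilibrium interpretation, and 4°C is well beyond the usual repeatability of calorimetry, which is roughly a few tenths of a degree.

Could the peptide have been cleaved off before you measure it? Signal peptidase acts on the periplasmic side of the inner membrane, so processing requires entry into the export pathway. Your core substitution blocks that, and you are purifying from cytoplasmic inclusion bodies, where the protein is also largely protected from proteases. Moreover, cleaved material would be essentially wild-type thioredoxin and should melt near 87°C, so cleavage would not explain a transition at 83°C.

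To express the effect as a free energy, use ΔΔG ≈ ΔH × ΔTm/Tm, with Tm in kelvin. Taking a rough unfolding enthalpy of 400 to 450 kJ/mol gives a stability loss of about 5 kJ/mol, or a little over 1 kcal/mol, near the melting temperature. Substitute your measured enthalpy for the final value, and use the heat capacity change if you extrapolate to 37°C. At that temperature, both proteins will be overwhelmingly folded.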